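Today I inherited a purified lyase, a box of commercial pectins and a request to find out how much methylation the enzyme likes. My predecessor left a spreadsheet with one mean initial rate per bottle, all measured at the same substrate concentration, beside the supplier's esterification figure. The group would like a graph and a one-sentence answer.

Ordinarily I would graph one column against the other, but that credits methylation with every difference between bottles. Their chain lengths differ too, and length can be the stronger predictor. That link is correlational and does not hold for every lyase, so I must estimate it for mine.

I need roughly fifteen pectins, including polygalacturonic acid and different products of similar methylation. For each, I will get number-average mass (Mn) from a size-exclusion column and assay methylation (DM), galacturonic acid (GalA) and acetylation (DA). After collecting rates under identical conditions, I will convert predictors to z = (value − mean)/SD and fit:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

I cannot trust the methylation terms if DM closely tracks Mn, or if omitting one bottle erases them.

I also need saturation curves, spanning 0.01–2 mg/mL, on equally long pectins of zero, medium and high DM. Methylation tends to alter Km more than Vmax, so the winner in dilute solution may tie or lose in concentrated solution. My sentence will name a preference only if both analyses agree, and it will state the concentration.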